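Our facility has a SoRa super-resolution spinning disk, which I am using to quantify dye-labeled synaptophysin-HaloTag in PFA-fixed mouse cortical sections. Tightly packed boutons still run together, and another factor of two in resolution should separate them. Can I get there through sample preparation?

Yes, you can double the tissue's dimensions. Whatever the microscope, the usual SDS or protease step endangers protein-bound dye, so drop it.

Treat with 0.033 mg/ml acryloyl-X for 60 minutes. Chill on ice for 30 minutes in PBS-based monomer: 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO. After 60 minutes at 37°C, do three 60-minute washes in pure water. Swelling levels off around twofold without added salt.

This may not transfer to every lab, so pilot one section, checking enlargement, tears and integrated fluorescence.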